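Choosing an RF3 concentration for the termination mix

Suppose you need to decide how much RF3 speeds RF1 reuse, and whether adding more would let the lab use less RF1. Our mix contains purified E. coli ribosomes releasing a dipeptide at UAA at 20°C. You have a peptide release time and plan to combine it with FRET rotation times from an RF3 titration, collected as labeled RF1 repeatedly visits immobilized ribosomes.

That calculation would greatly exaggerate RF3's benefit. First terminations take about 30 s to reach rotation even at saturating RF3, a delay that repeat visits skip and release time does not cover.

1. Use fresh peptidyl-tRNA complexes at each RF3 concentration from 0 to 200 nM, because each terminates only once.
2. Hold 20°C, because the delay is only about a second at 30°C.
3. Time rotation from the first RF1 binding, since this wait limits reuse.
4. Choose the RF3 concentration where that mean levels off, and budget RF1 from the plateau time.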